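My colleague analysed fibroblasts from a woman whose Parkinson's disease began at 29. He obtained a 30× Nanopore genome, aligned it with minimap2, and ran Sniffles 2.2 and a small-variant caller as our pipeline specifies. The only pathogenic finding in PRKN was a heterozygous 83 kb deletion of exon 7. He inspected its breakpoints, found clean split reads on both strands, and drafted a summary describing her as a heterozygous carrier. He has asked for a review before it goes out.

The deletion is convincing, but the summary should say "genotype undetermined". Clean breakpoints validate one allele and leave the other unexamined. Sniffles can call this deletion correctly while discarding a larger one in trans, because deletions over 50 kb must have a central-to-flanking depth ratio below about 0.66. Coverage fluctuations can lift a true 0.5 past that limit.

Please plot binned depth across PRKN with a few megabases of flank. Look for stretches near 0.5, 1.5 or 2 times the diploid baseline. Then repeat the calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare outputs. The false-positive rate of these settings is unknown, so each addition needs junction reads and matching depth steps.

Take a raised plateau seriously even if it has no call. Tuning and NGMLR realignment can both leave large gains missing or grossly oversized.

If a second variant emerges, phase it with reads or, failing that, optical mapping. Restore "carrier" only if all other exons have normal dosage and neither relaxed nor small-variant calling offers a credible second hit.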